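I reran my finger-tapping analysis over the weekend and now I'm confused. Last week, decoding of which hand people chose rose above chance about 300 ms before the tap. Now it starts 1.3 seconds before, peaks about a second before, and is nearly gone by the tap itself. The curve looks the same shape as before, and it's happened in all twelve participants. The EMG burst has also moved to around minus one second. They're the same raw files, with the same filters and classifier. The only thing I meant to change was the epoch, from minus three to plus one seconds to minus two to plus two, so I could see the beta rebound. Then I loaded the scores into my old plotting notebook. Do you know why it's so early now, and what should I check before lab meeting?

Your old notebook is almost certainly still using the old time axis. Both epochs are four seconds long, so the new scores plot against minus three to plus one without an error, but everything appears one second early. The EMG gives it away, since that burst has to sit at the tap. Add the second back and decoding starts at minus 300 ms and peaks around the tap, just as before.

Look for a hard-coded start time or an old saved time vector, and replace it with the times from the new epochs (epochs.times in MNE). Restart the kernel, replot, and overlay last week's curve. They should nearly coincide from minus two to plus one, with the EMG back near zero. If the notebook's axis turns out to be right, plot the EMG straight from the epochs and look for a leftover three-second offset in the epoching code.

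Before lab meeting, also check any windows defined by sample number, since these now select data one second later, and make sure your baseline still falls inside the epoch. For the beta rebound, cut the epochs about a second wider at each end and crop after the time-frequency transform to avoid edge effects. Saving the times in the same file as the scores will stop this happening again.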